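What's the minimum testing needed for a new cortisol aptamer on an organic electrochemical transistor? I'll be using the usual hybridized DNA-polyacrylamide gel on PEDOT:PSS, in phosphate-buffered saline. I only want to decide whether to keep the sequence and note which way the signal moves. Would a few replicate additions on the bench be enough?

Not if they're all at one temperature. These signals can point opposite ways near 20 and 35 °C, and can disappear in between while the aptamer still binds in solution. The evidence is narrow, with two sequences reversing and one showing the whole pattern, so test yours. Record the signed response to a near-saturating dose at about 21, 25 and 35 °C and your operating temperature, with vehicle and nonspecific DNA controls. Check any silence by isothermal titration calorimetry at that temperature before discarding the sequence. Use one polarity only if it holds across your operating range.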